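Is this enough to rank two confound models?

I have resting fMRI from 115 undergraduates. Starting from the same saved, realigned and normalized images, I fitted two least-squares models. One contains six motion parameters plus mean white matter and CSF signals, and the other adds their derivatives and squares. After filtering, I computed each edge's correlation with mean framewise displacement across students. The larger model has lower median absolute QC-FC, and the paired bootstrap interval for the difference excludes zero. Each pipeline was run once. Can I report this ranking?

The standard recipe of processing once and bootstrapping participants has a blind spot, which is that it cannot see randomness inside the processing. That matters when a pipeline includes ICA-AROMA, and more so with DiCER afterward. Different starting values then produce different cohort scores, and you would repeat everything from the ICA onward about ten times and quote the average and extremes.

Both of your models are ordinary least-squares fits to the same saved images, with regressors calculated directly from the data. Nothing in that cleaning draws a random number. Ten repeats would give you ten matching sets of residuals, so the blind spot is empty here, and your bootstrap addresses the relevant uncertainty, namely which students you happened to recruit.

So yes, report the ranking, with both median absolute values and the interval for their difference. Include the customary supporting information: signed mean QC-FC, its edgewise rank correlation with distance, and a measure of retained signal. Mention too that the larger model uses more degrees of freedom.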